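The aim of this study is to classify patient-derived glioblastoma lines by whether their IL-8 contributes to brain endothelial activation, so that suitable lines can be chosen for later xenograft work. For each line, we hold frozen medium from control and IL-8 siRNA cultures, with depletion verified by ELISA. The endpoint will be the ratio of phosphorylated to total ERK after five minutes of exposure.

Each ratio reflects several secreted factors acting on a saturable pathway. Potent media may therefore remain fully active after knockdown, causing strong IL-8 producers to be misclassified as negative.

For each line, we will first titrate control medium around a starting point of 1:20, including full strength and continuing until activation declines. We will lock a dilution giving a response slightly below maximum and well above baseline. Classification will use independent replicates of control and knockdown media diluted identically. Dilutions and undiluted results will be reported, and a positive classification will not be taken to prove dependence in tumours.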